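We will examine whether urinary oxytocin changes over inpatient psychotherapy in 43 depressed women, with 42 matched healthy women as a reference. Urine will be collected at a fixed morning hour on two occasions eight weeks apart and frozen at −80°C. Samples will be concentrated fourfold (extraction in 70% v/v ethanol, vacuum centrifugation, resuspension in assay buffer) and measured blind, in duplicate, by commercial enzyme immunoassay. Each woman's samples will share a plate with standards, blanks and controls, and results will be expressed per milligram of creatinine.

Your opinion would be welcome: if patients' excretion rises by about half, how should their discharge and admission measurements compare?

I start with what the plate measures. In the usual competitive assay, colour falls as material in the sample displaces labelled oxytocin from the antibody, so the result depends on how much peptide reaches the well and what accompanies it.

Could oxytocin be lost during extraction, drying and resuspension? Some probably will be, although this small peptide is soluble in aqueous ethanol and is not volatile. Both visits receive the same treatment, so proportional losses cancel. With an illustrative recovery of 70%, true values of 100 and 150 become 70 and 105, which is still a rise of half. To erase that rise, recovery would have to be a third lower specifically at discharge, and I see no reason for that with storage at −80°C and paired samples handled alike.

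Next I wonder what else gives a signal. Concentrated urine contains salts and peptide fragments that can affect antibody binding. Fragments of oxytocin should broadly follow its excretion, whereas a steady, unrelated background would shrink the apparent change. If that background supplied a fifth of the admission signal, I would see a ratio of 1.4, and even at half I would see 1.25. It would have to dominate to hide the rise, and nothing described points to that, though serial dilution of a pooled extract is a useful check for matrix effects. If oxytocin did not change, a steady background would leave the ratio near one. The fixed collection hour, creatinine correction and shared plate limit the obvious ways of producing a false increase.

I therefore expect discharge values per milligram of creatinine to average roughly 1.5 times admission values, with scatter among individual women, while the healthy group should stay near a ratio of one if its excretion is stable. Incomplete recovery would lower the absolute values at both visits and leave that comparison intact.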